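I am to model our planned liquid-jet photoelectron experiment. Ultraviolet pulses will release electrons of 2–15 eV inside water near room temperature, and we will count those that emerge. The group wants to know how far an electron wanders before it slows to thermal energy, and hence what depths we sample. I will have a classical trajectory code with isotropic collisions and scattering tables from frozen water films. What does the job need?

My first change should be the elastic table, because amorphous-ice values carry slow electrons farther than radiolysis implies. A constant multiplier would leave both ends of the energy range fitting badly. I'll take liquid-derived mean free paths with their own angular distributions, using σ = 1/(nλ) and n = 33.4 nm⁻³. The inelastic table can stay.

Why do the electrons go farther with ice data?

The longer elastic mean free path lets them travel farther between deflections. Nobody knows why ice and liquid data differ, and missing trapping or energy loss might add to the overshoot.

Labs get differing results, so I'll exchange only the elastic input in bulk-water runs, with and without anion capture. My references will be photoinjection distances below 2.5 eV, the radiolysis root-mean-square electron–partner separation of 6.9–8.3 nm at 8.0–14.1 eV, and approximate continuous-slowing-down ranges above several hundred eV. Escape through the jet's surface needs its own check.

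Unless the original table fits all three references, I'll calculate depths with the liquid set wherever that comparison confirms its better fit.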